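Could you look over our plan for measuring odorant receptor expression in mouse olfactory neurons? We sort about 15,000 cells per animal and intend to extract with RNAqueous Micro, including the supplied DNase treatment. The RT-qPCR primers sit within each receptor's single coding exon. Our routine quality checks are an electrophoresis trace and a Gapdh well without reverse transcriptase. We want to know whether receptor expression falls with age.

The usual practice is to trust the bundled DNase and one blank control well, but the digest can leave genomic DNA that an ordinary gene assay misses. Your primers cannot distinguish that DNA from cDNA, so scarce receptor transcripts may be overestimated.

Start with RNeasy Plus Micro instead. Its gDNA Eliminator column generally leaves only traces at low input, whereas DNA in RNAqueous eluates can outlast even a second digest. This preference comes from limited zebrafish work, so check it in your neurons.

Prepare about five extractions with DNA removal and five without, then treat half of each eluate with a heat-labile, double-strand-specific DNase. Run 2 ng without reverse transcription against a multicopy mouse repeat, such as B1, and a single-copy gene whose primers amplify genomic DNA. Include no-template controls. For each assay, the fraction remaining is about 2^(Cq untreated − Cq treated).

A faint repeat signal alone makes further digestion optional. If the single-copy gene also appears, adopt the extra digest and retest before comparing ages.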